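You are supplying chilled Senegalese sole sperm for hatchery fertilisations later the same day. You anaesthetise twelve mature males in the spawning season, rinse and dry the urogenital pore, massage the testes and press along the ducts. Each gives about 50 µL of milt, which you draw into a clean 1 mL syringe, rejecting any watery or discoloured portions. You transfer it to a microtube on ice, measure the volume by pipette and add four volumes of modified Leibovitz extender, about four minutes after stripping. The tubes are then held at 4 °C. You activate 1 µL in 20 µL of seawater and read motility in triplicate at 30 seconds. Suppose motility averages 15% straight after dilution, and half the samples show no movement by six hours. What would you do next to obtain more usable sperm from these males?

Motility is already poor at my first reading, so most of the loss probably happens before storage begins. Improving the next six hours would do little for cells that arrive damaged. Mature males in season should give usable sperm, although captive sole can be poor producers, and I cannot assume that they started with high motility.

Could my reading be misleading? One microlitre of extended milt in twenty of seawater lowers the osmolality by only a few percent, so activation should be adequate. Thirty seconds may miss the peak, but it cannot explain the later decline under the same test. The extender contains nutrients that could feed bacteria, though hardly enough in six hours at 4 °C, and certainly not by the first reading. Anaesthetic and seawater on the skin should be largely removed by rinsing and drying.

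That cleaning does nothing about fluid from inside the fish. Urine leaves by the same pore, and pressing along the ducts can empty the bladder too. In a sample of 50 µL, a few microlitres would be a substantial contamination without necessarily looking watery. Urine changes the pH and ionic conditions that keep sperm quiescent, and can damage them or trigger movement that spends their small energy reserve. My procedure leaves them in that mixture for four minutes while I transfer and measure it. Extender added afterwards can dilute the urine but cannot undo the injury, which would fit both the low starting motility and the short survival.

This is my best explanation, though I have not measured contamination and the males themselves may be the limit. Fortunately, shortening the exposure is cheap, and the only thing it disrupts is my volume measurement.

I will collect straight into syringes preloaded with 200 µL of chilled extender, mix at once and estimate the milt volume by weight. For the first few males, I will also collect a portion the old way, alternating which comes first, and compare motility immediately and at six hours.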